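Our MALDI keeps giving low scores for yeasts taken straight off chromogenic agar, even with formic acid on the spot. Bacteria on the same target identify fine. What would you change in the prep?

I'd switch to a full tube extraction, since the yeast wall often resists on-spot formic acid. Suspend a few 24 to 48 hour colonies in 300 µL water, add 900 µL ethanol, and spin for two minutes at about 13,000 g. Remove all the liquid and dry the pellet, because leftover ethanol weakens extraction. Resuspend in 25 µL of 70% formic acid, leave five minutes, add 25 µL acetonitrile and spin again. Spot 1 µL of supernatant in duplicate, dry, and overlay with matrix.

Run a known C. albicans alongside, from both chromogenic and Sabouraud agar. If only Sabouraud scores well, subculture first. If both fail, replace the formic acid. Good spectra that still match poorly suggest a library gap, so sequence the ITS region.

For routine spotting, try thinner smears, dried fully before adding matrix.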